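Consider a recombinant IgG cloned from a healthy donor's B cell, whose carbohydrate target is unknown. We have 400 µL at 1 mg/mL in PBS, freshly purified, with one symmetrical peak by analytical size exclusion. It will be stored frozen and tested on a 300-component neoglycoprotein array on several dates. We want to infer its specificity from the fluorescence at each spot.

Below saturation, the signal at spot i is roughly

S(i) = C[(1 − f)N(i) + fD(i)],

where C is antibody concentration, f is the damaged fraction, and N and D describe binding by native and damaged molecules.

Unprotected freezing raises f, probably through aggregation or partial unfolding. Because D is large only on certain spots, the added signal resembles specificity. Size exclusion can miss a small or still monomeric damaged fraction, yet fD can dominate wherever N is near zero.

It follows that we must keep f small from the start. Reserve 40 µL unfrozen for early profiling. To the remaining 360 µL, add either 90 µL of 1 M trehalose (0.2 M final) or 40 µL of 10% BSA (1% final). These give 0.8 and 0.9 mg/mL IgG, respectively. Freeze single-use aliquots at −80 °C.

It also follows that the array must reveal D. An anti-protein IgG should have N near zero on glycans, so spots it gains after deliberate freeze–thawing mark likely artifacts. Run an identically stored portion beside the sample, and distrust hits confined to those spots. Protection over months is unproven, so compare later runs with the unfrozen profile.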